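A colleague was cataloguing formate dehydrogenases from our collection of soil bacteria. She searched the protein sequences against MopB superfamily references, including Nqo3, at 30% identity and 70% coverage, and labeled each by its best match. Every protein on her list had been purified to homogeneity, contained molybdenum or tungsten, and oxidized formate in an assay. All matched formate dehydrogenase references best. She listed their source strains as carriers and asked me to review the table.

Her table can go ahead as it is. Best-match labels become unreliable when similarity is the only evidence that a protein is an enzyme. A search through whole genomes also recovers the complex I subunit Nqo3/NuoG, which shares its fold and iron-sulfur domains with cytoplasmic formate dehydrogenase but has lost the cofactor. It can receive the enzyme's label even with Nqo3 among the references, so that kind of survey needs every hit checked for the metal-ligating cysteine or selenocysteine.

Here, however, every query was a purified protein already shown to contain the metal and oxidize formate. No cofactor-less relative was in the input, so none could have entered the count. Inspecting the ligand would only test a prerequisite for an activity that she has measured directly.

I advised her to keep the labels, count each strain once, and state the search thresholds alongside the assay evidence. Each strain she listed does carry a formate dehydrogenase, and no further filtering is needed to say so.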